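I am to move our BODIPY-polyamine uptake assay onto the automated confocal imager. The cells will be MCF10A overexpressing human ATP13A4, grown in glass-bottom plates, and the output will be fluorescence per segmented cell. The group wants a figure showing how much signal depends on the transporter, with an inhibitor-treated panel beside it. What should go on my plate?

I would normally reach for benzyl viologen, which works in MCF7. In these overexpressers, though, it leaves uptake without any detectable drop, even with ATP13A4 boosting it tenfold or more. Changing instruments won't alter that.

I need MGBG, the spermidine analog that does lower their uptake: 10 µM for 30 minutes, then 1 µM probe for 2 hours, with a viability check. Some signal may remain. I'll image parental, wild-type and inactive D486N cells, each with and without MGBG, and credit ATP13A4 with the difference between untreated wild type and mutant.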